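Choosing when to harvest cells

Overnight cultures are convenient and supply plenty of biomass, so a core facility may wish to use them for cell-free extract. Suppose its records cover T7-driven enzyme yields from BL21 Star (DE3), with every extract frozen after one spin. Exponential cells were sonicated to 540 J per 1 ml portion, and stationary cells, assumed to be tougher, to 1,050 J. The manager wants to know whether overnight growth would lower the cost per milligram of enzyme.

Compare harvest times at matched sonication energies, both with and without run-off, before calculating any costs. Run-off consists of holding clarified extract at 37°C for one hour, followed by another 10-minute spin at 12,000 × g and 4°C. BL21 Star does well without it after optimal lysis, around 540 J/ml for 1 ml portions with a 3 mm probe at 50% amplitude. At twice the optimum, activity drops and run-off restores some of it. The existing records could thus blame stationary cells for a loss caused by processing.

For each harvest, prepare lysates at half, one, and two times the expected optimal energy, and divide each between run-off and immediate freezing. Measure soluble enzyme from all twelve extracts in triplicate after 20 hours at 30°C. Calculate the ratio of treated to untreated yield for every pair, and use ANOVA to test whether the treatment effect depends on energy.

Cost each harvest using its best combination, including the extra labor where run-off is needed. Support for the rescue comes from few conditions, so repeat the preferred preparation before changing the production schedule.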